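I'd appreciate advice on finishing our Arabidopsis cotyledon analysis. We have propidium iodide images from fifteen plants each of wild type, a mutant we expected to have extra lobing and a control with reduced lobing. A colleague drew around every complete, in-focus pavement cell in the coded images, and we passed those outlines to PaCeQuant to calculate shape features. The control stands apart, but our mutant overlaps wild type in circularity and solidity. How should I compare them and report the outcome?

Go ahead and compare the genotypes using the measurements you have. An overlap like this can mislead when software finds the cell boundaries, because it may overlook large, heavily lobed cells and make a more-lobed mutant look ordinary. In your case, a colleague outlined every eligible cell without knowing its genotype, and PaCeQuant only did the calculations. No automatic detection step could have filtered the cells, so there is no reason to trace a second sample.

Average area, circularity and solidity within each plant, giving fifteen values per genotype for each feature. Plot those values and estimate each line's difference from wild type with a 95% confidence interval. A linear model with Dunnett's comparisons is suitable if the spreads are similar. Include sowing batch if there was more than one.

Next, judge the intervals against the smallest change that would matter biologically. If they exclude it, report that the mutant shows no meaningful change in these measures under your conditions. If they include both zero and that change, describe the result as inconclusive and consider growing more plants.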